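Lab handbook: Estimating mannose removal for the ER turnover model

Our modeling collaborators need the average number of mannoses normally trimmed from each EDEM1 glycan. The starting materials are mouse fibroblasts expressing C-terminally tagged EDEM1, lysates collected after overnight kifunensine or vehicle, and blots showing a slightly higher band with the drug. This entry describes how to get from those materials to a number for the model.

Do not convert the raw shift into mannoses. With extended, high-dose treatment, EDEM1 can stay shifted after its N-glycans are gone. Delayed removal of its slowly processed signal sequence is a possible, unconfirmed cause. That sequence would contribute about 2–4 kDa, overlapping the 0.8–3.2 kDa from five glycans keeping one to four mannoses each, so a wrong estimate would look sensible. The evidence is qualitative and concerns overexpressed protein, so check your own samples.

1. Blot for the C-terminal tag, because it detects both cleaved and uncleaved forms.

2. Run denatured vehicle and drug lysates, each with and without PNGase F, on a single gel. This is the essential step, since it reveals any difference that is independent of N-glycans. Put the digests in neighboring lanes and confirm complete digestion, because leftover glycans could mimic that difference.

3. Subtract the gap after digestion from the gap before it. The remainder approximates the glycan contribution. Divide that value, in daltons, by 162 and by the number of occupied sites to estimate mannoses per glycan. Mark it as rough, because gels give only apparent masses. If digestion closes the gap, the whole shift belongs to N-glycans and you can stop here.

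4. If a gap remains, hold microsomes in 0.1 M sodium carbonate, pH 11.5, on ice for 30 minutes, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should pellet. An uncleaved signal sequence anchors EDEM1, so retention predicts a greater pelleted share after treatment.

5. Separately test solubility in 1% Triton X-100, because aggregates sediment too.

6. Seek direct confirmation, such as N-terminal mass spectrometry, before reporting signal retention, since another modification could be responsible. Meanwhile, send the modelers the corrected estimate and list the residual shift as unexplained.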